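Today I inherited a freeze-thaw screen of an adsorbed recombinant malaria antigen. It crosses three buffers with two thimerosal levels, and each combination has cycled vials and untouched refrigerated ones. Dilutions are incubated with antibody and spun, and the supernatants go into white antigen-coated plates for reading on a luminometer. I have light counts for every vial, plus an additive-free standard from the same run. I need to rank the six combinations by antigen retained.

Thimerosal rides along in the supernatant, so it can reduce peak counts and reshape the slope even without freezing. Borrowing the additive-free curve could turn that lost light into apparent antigen.

I will instead fit six four-parameter logistics, one per untouched formulation, and impose each one's plateaus and slope only on its cycled counterpart. My ranking will use 100 × untouched EC50/cycled EC50.

This is unverified for freezing and luminescence, so I will compare the untouched curves with the standard and check that cycled samples keep their own control's shape.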